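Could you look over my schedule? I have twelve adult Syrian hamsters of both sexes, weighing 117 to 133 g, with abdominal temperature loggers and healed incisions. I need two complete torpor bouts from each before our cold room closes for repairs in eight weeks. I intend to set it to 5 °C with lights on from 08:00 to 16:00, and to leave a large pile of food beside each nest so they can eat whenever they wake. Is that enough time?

Syrian hamsters are facultative hibernators, and the date of their first torpor depends strongly on food supply. Beside a generous pile they will probably take three months, but a shortage can bring that down to one.

First get approval that expressly covers underfeeding in the cold, because an animal that cannot rewarm may die. House them singly with constant water, and feed normally through day 20. Resist shortening this stage, as brown fat probably needs the time to develop. Keep them within 115–135 g, adjusting a daily allowance of 8–10 g if necessary.

On day 21, take away stored food, leave the nest and offer 10 g. Offer 5 g the next day and 3 g every day after that. Torpor should start about ten days into the reduction.

Log temperature at least every 90 minutes, watch torpid animals breathe for five minutes daily, and fix weight-loss and bout-length limits for rescue. Undetectable breathing needs a veterinarian immediately. These timings come from one laboratory, and the food type is uncertain, so pilot one food and track weight and arousals.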